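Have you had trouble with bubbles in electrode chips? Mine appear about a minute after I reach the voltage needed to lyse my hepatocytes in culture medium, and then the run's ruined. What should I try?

The minute's delay suggests heating, since culture medium conducts well and releases gas as it warms. Electrolysis is next, especially with DC or low frequencies. Watch a cell-free run: bubbles that start promptly on electrode edges and lessen at higher frequency indicate electrolysis.

- For heating, resuspend just before use in low-conductivity buffer (about 250 mM sucrose, 10 mM HEPES, pH 7.4), then recheck the lysis voltage. If you need medium, try 10 ms bursts every 100 ms, with the chip on a cooled metal block.
- For electrolysis, use a 500 kHz to 1 MHz sine wave with zero offset and a 1 µF series film capacitor.

Either way, degas the liquid before adding cells and prime out trapped air. If bubbles persist, add about 0.5 bar of backpressure, provided your bonding allows it.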